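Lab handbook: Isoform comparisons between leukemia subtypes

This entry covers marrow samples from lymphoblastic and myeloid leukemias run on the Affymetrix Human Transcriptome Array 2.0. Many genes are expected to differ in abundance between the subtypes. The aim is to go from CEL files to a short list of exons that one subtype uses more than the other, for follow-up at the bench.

1. Summarize genes and exons alike with RMA, keeping its log2 values without an offset. On the older Human Exon 1.0 ST array, pairing IterPLIER genes with PLIER exons and adding 16 before logging makes about 90% of significant exons in up-regulated genes look skipped, and about 95% in down-regulated genes look included. RMA removes that skew there, but our platform needs its own check.

2. Subtract each gene's log2 change from its exons' log2 changes. This splicing index is meant to cancel abundance differences.

3. Correlate the index with gene change across exons. Read the coefficient's size, because even a tiny one can be significant.

4. Count skipped and included calls separately for up- and down-regulated genes, since pooling hides opposite skews.

5. Set the calls aside if the correlation nears -0.4 or is stronger and lopsided counts flip with gene direction. Redo any summaries not made with RMA.

6. If the correlation is within about 0.1 of zero and counts are roughly balanced, send candidates for RT-PCR.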